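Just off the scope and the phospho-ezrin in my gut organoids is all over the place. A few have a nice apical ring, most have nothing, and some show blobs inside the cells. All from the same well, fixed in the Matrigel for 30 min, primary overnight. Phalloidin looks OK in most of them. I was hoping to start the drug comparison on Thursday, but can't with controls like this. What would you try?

I suspect uneven fixation through the Matrigel, since ezrin loses its phosphate quickly while F-actin survives. Before Thursday, split spare wells three ways:

1. Fix small domes immediately in 4% PFA with phosphatase inhibitors for 30 minutes, then wash away the gel.
2. Try ice-cold 10% TCA for 15 minutes, which preserves phospho-ezrin well but spoils phalloidin staining.
3. Run your current protocol for comparison.

Permeabilize in 0.5% Triton for an hour and co-stain for total ezrin. Total rings without phospho suggest phosphate loss. If both are missing, especially in deep organoids, suspect penetration and extend the primary to 48 hours. Blobs that persist without primary are background, while actin-lined ones may be real apical inclusions.

Start the drugs once most controls show rings. Otherwise, switch to cryosections.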